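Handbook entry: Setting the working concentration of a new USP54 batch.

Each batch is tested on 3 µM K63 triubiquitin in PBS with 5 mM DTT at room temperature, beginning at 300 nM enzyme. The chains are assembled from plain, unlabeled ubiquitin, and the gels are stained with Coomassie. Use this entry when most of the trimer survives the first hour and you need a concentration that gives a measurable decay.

Slow cleavage can be an artifact when chains carry FlAsH, because that dye impairs USP54. These chains carry no dye, so go ahead with an ordinary enzyme titration.

1. Set up reactions at 300, 600 and 1,200 nM USP54. Hold substrate, buffer and temperature constant so that any difference reflects the amount of enzyme.
2. Include a tube without enzyme, which shows whether the trimer is stable during the incubation.
3. Stop aliquots in SDS sample buffer at intervals between 1 and 60 minutes. A single endpoint cannot show the shape of the decay.
4. Divide each trimer band intensity by its starting value and fit exp(−k_obs·t). Call the result an apparent rate, because it depends on these conditions.
5. Adopt the lowest concentration that gives a clear decay with several early points. Do not wait for diubiquitin to vanish, since USP54 cuts it more slowly.
6. Record the concentration and rate on the batch sheet. Make no claim about bond order, because either first cut gives products of the same sizes.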